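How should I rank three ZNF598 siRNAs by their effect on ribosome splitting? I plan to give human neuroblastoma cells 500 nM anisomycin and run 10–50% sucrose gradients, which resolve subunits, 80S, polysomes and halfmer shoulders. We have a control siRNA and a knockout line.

Best answer: Whatever you score will be identified by position alone, and particles of equal size merge regardless of origin, so the expected one gets too much credit. In plasma, a lipid-linked oligonucleotide's "albumin" peak can survive without albumin, possibly because similarly sized proteins carry it.

Your tempting peak is the halfmer, an mRNA with an extra 40S. Splitting can leave one, but stalled initiation might too, making a good siRNA look weak.

Anisomycin does produce halfmers in ZNF598 knockouts, so report them separately. What the knockout suppresses is the shift from polysomes into both 60S and 80S. Measure those three as fractions of total ribosomal absorbance, with and without anisomycin. Scale each change from control siRNA (0% inhibition) to knockout (100%), and average those whose controls separate clearly, treating the combined score as provisional.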